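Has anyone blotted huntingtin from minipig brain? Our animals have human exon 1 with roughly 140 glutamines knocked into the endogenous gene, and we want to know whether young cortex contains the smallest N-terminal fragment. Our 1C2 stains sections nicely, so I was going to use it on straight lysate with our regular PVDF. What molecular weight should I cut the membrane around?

Leave it uncut, use nitrocellulose, and probe with mEM48, titrating from 1:50. That can show both the soluble fragment and aggregates in the stack. Good staining does not mean 1C2 will find endogenous exon 1 protein on a blot, and PVDF risks losing it. Although your allele encodes full-length huntingtin, expect this piece at roughly 50 kDa on Tris-glycine gradients and possibly 100 kDa on Tris-acetate. Identify it using wild-type and repeat-matched exon 1 lysates. Mouse findings are mixed and pigs may differ, so try both antibodies and membranes yourself.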